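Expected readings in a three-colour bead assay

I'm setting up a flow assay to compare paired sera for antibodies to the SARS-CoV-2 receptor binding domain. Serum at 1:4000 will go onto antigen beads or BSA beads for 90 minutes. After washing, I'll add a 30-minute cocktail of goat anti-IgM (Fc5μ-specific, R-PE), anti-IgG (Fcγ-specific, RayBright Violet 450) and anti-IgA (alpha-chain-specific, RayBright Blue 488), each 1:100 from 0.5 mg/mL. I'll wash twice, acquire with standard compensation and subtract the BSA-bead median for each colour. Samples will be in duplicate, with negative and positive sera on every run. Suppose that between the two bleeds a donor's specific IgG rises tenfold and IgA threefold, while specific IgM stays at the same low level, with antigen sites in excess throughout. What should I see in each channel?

With antigen sites in excess, the three classes bind essentially independently, so the extra IgG should not displace IgM or IgA. Your detection antibodies are each at 5 µg/mL. Even 100 µg/mL of specific serum antibody becomes only 25 ng/mL after dilution, and unbound immunoglobulin is washed away before staining, so the secondaries should be in ample excess too.

The main thing to consider is whether the IgM reagent could report the IgG or IgA on the same bead. That would be a real concern with an antibody against whole IgM, which can recognize shared light chains. Yours is directed against Fc5μ, and the other two are also heavy-chain-specific. All three come from goat, so they should not recognize one another. To mimic a substantial IgM rise, residual cross-reactivity would have to give a signal comparable to the true IgM signal. That is possible at an extreme IgG-to-IgM ratio, but there is no particular reason to expect it with these reagents.

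Optical spillover is the other route, chiefly from the Blue 488 dye into the PE detector. Correct compensation removes its average contribution. A brighter IgA signal may broaden the PE distribution, but should leave the median about where it was. The violet dye contributes very little there. BSA subtraction then removes the shared bead background.

You should see the background-subtracted Violet 450 signal rise about tenfold for IgG, the Blue 488 signal rise about threefold for IgA, and the PE signal for IgM stay low and essentially unchanged, provided the readings are within the detectors' linear range. Raw medians will show smaller fold changes because they include background. Compare each channel between bleeds, since differences in dye brightness prevent you from reading the relative amounts of the classes across colours.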